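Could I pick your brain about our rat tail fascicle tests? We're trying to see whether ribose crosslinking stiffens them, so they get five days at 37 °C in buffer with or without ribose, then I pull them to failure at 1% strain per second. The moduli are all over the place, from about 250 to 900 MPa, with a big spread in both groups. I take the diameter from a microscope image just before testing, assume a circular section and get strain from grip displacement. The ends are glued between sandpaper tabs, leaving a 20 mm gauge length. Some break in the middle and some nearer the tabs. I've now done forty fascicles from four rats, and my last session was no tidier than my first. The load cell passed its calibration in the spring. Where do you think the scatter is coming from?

My best bet is the area measurement. Fascicles are often oval and shrink quickly in air, and a 20% diameter error in either direction spreads the modulus more than twofold. Grip slip comes next, followed by differences between rats.

Your existing data can help separate these:

- Plot modulus against area. A strong downward trend points to area error. Measure fascicles immersed in PBS under a slight preload, at three to five positions in two perpendicular views, and assume an ellipse.
- Look for long toe regions, sudden load drops or unusually high failure strains in the low-modulus tests. These suggest slip, since glue holds wet tendon poorly. Film two ink marks for strain and mark the tab edges to reveal movement. Let only the ends dry before gluing, and test in a bath.
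- Colour the points by rat. If they cluster, compare treatments within each animal.

The most useful change is to halve each fascicle, giving one half ribose and the other buffer. Adjacent halves have similar collagen per length, so you can compare stiffness at equal gauge length even if area remains unreliable.

Breaks near the tabs mainly compromise strength, so keep those moduli if nothing slipped. Also compare the curves after yield, because ribose often changes failure behaviour more than the linear modulus.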